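At a glance, I'd have said that horse neutrophils respond weakly to chemical stimulation. But their oxidative burst peaks after nearly an hour, so a half-hour recording suited to pigs or deer catches only the rise. Nobody knows why they are later.

Similarly, brain slices from old rats seem poor at weakening their synapses four hours after cutting, but nearly match younger adults by six, possibly through changes in resting calcium. Both times, a borrowed stopping point turns lateness into apparent inability.

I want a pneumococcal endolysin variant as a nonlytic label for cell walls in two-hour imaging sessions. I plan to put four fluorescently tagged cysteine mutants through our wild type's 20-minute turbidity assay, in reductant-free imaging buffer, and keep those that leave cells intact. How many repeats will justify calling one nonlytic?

No number will, if every repeat ends that soon. My mutants could be the horses here, except that I'm hoping for a negative and would happily believe it. My label might then burst cells halfway through imaging.

Impaired endolysins can trace a sigmoid, lagging for over an hour before lysing quickly and killing about as well as wild type. I'll record at least three hours at the imaging concentration, on three cell batches, with enzyme-free controls. For anything that lyses, I'll note lag and maximal rate separately. Anything flat gets described only as showing no lysis within that time and dose.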